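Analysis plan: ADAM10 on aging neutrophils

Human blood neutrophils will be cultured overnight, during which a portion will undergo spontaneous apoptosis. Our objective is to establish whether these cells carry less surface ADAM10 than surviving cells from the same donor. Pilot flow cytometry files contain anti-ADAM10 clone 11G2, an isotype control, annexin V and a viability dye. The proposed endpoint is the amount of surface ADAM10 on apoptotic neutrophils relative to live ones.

Antibody fluorescence counts only those epitopes that the antibody can reach. On apoptotic T cells, 11G2 staining can almost vanish while ADAM10-dependent shedding increases, probably because exposed phosphatidylserine pulls the disintegrin domain, which 11G2 binds, toward the membrane. This explanation rests on inhibitor experiments and simplified simulations, and it needs checking in neutrophils. Isotype subtraction cannot recover a hidden epitope, so our endpoint will be measured independently of 11G2.

**Primary measurement.** We will sort intact annexin V-positive and annexin V-negative neutrophils and confirm caspase status in aliquots. Equal numbers will be labeled on ice with membrane-impermeant biotin, quenched and lysed. Streptavidin-captured proteins will be immunoblotted for mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.

**Cytometry.** An antibody to another extracellular epitope will be validated against biotinylation and a knockout cell line, since it too could be obstructed. Cold, unfixed cells will receive fixable viability dye, then this antibody or 11G2 in parallel, with annexin V in calcium-containing buffer. One tube will lack annexin V to reveal interference. Fixation, permeabilization and active caspase-3 staining will follow.

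**Calculation.** Within dye-excluding cells, we will compute for each antibody:

R = (apoptotic signal − apoptotic background) / (live signal − live background).

An 11G2 ratio far below the independent ratio will support masking. Comparable reductions will support true surface loss.

**Supporting tests.** Cultures will receive 10 µM marimastat from the start of incubation, or from 40 minutes beforehand if apoptosis is deliberately induced. Preserved staining would suggest cleavage of ADAM10. Imaging of prelabeled ADAM10 will address internalization. CD43 release with and without the ADAM10 inhibitor GI254023X will be interpreted as activity only.

**Reporting.** The pilot data will be described as "11G2 epitope accessibility," with abundance undetermined.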